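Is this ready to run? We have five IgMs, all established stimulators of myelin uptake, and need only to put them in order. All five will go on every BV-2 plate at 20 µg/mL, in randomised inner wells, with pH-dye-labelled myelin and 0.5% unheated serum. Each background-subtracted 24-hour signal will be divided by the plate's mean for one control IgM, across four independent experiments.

Edge evaporation often spoils a plate ranking, but randomised inner wells deal with that. I also paused over the denominator, because a control that has biological activity distorts every fold change calculated from it. Control IgM can reduce 24-hour myelin uptake below vehicle, enough to make an ineffective antibody seem to work.

That may well happen on your plates. To mislead you, though, it would have to bear on your question, as it would if you were asking whether, or by how much, an antibody raises basal uptake. You want only an order, and all five signals on a plate are divided by the same number. In the ratio between any two candidates, that number cancels.

Run it as written. Average each antibody's log ratios over the four experiments, rank the averages, and use within-experiment differences to see whether close neighbours can be told apart.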